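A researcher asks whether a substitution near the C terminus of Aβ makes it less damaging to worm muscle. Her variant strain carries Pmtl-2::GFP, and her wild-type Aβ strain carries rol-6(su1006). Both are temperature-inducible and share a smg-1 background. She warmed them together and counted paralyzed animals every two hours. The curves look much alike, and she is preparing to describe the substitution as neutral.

Each curve reflects everything its strain carries. Let B be the time to 50% paralysis for wild-type Aβ with GFP in a given run. Let V be the delay from the substitution, and R the delay associated with the Roller marker. In a simple additive model, her variant reaches halfway at B + V and her control at B + R. Her comparison therefore measures:

(B + V) − (B + R) = V − R.

R is expected to be positive, because Rollers paralyze later despite already moving abnormally. Overlapping curves thus suggest only that V is close to R, which leaves room for real protection.

Borrowing a value for R will not work. It has been observed in few strains and may partly reflect copy number or integration site.

She must instead measure B, using a GFP-marked wild-type Aβ strain with the same smg-1 background. Then (B + V) − B = V. She should obtain this difference within each of at least three runs, scoring from hour 12, and check by immunoblot that total Aβ is comparable.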